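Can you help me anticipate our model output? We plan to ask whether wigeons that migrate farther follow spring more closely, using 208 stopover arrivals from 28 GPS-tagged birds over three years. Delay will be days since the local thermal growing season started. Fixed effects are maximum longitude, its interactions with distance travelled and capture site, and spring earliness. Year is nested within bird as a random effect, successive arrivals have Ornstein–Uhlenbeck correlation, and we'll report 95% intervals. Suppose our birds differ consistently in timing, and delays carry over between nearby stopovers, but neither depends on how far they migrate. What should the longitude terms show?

Ordinary regression was developed for independent observations, and 208 arrivals from 28 birds do not meet that condition. A consistently late bird that happened to travel far could be counted many times over, narrowing the intervals and making a chance slope look convincing. Here, however, the bird and bird-year effects absorb consistent timing differences, while the Ornstein–Uhlenbeck term describes carry-over that fades across irregular gaps. These match the dependence supposed. Any remaining correlation would mainly affect interval width without favouring either sign, and it would have to be substantial to make false findings common. With only 28 birds, slightly optimistic intervals are more plausible.

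Interaction models also rely on the baseline trends being represented. If distance travelled and capture site enter only through their interactions with longitude, a trend in delay shared by all birds along the route, or a difference between sites, could be attributed to longitude. The supposed situation contains neither, so this does not alter the prediction, although including both main effects is sensible for the real data.

Maximum longitude and its interactions should therefore have estimates scattered around zero, with each 95% interval including zero in roughly 95% of such datasets. Intervals for comparisons between birds will be fairly wide, reflecting 28 individuals more than 208 arrivals. The consistent timing differences should appear in the bird-level variance, and the carry-over in the correlation parameter, with no systematic sign that longer-distance migrants follow spring more closely.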